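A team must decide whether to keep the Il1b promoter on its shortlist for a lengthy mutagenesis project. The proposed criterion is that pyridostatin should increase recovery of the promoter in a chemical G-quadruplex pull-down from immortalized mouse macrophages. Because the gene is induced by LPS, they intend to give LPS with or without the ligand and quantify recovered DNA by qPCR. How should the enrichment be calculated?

The effects of these agents need not add. In a mouse macrophage line, pyridostatin and LPS each raise Il1b promoter recovery, yet together they give baseline recovery. Co-treatment also removes the ligand's rise in BG4 antibody staining, so avoiding the antibody does not avoid the problem.

Call recovery relative to input V for vehicle, P for pyridostatin, L for LPS and C for both. The planned ratio is C/L. When C is near V and L exceeds V, that ratio falls below one even though P exceeds V. The criterion would reject a responsive promoter.

The ratio that isolates the ligand's own effect is therefore P/V. Measure it after 4 h of 25 µM pyridostatin or matched vehicle in unstimulated cells. Collect L and C alongside, check viability, and report all four from three independent experiments.

A raised P/V supports stabilization without stimulation. It does not establish stabilization during co-treatment or a cause for reduced cytokine output. Keep Il1b on the shortlist if P/V is reproducibly above one, even when C stays at baseline.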